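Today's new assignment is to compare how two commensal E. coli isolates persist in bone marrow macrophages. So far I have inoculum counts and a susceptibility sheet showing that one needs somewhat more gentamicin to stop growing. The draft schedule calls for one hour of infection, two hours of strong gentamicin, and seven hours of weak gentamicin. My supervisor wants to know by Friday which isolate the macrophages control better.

Those last seven hours bother me. Pinocytosis brings gentamicin into macrophages, so my more susceptible isolate could appear better controlled purely through drug action. I can't name a dose low enough to rule that out, so I'll remove it after the kill.

I'll pick the smallest concentration that sterilizes both cultures in cell medium within two hours. Once the infected wells have had that treatment, they get three warm 1 ml washes. I'll lyse one set for the baseline and leave the rest in 500 µl of completely antibiotic-free medium. At ten hours I'll examine the monolayers, wash, lyse and plate. Persistence is the final count over the baseline count.

E. coli could overrun the medium, though, since doubling every half hour gives roughly 16,000-fold growth in seven hours. I'll pilot this first, plating supernatants after the washes, along the way and before lysis. Unless they hold far fewer bacteria per well than the lysates, I'll tighten the kill and washing, replace the medium regularly or shorten the run.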